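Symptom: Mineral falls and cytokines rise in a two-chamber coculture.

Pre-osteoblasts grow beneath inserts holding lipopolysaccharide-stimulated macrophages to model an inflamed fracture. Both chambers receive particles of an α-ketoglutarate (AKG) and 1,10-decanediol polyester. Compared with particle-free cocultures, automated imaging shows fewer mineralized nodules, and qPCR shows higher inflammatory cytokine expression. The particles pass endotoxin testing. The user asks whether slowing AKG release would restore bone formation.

Replace the diol first. Both cell types ingest the particles, and decanediol polyester can itself cause both symptoms, probably partly through diol toxicity. Slowing release leaves that ingredient in place, and smaller, more hydrophilic particles actually tend to work better. React AKG with equimolar 1,8-octanediol for 36 hours under vacuum at 120 °C, then remake the particles. Expect improved differentiation, with cytokines near the stimulated control rather than below it. Support comes from limited culture work, so check free diol and particles on each cell type separately before recombining the chambers.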